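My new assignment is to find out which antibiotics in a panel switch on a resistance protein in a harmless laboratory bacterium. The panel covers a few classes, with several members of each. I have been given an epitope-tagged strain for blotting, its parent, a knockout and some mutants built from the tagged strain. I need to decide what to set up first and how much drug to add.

I am tempted to check the strain against one representative per class, but a tag can look harmless on that drug and cost severalfold on its nearest neighbour. Nobody can tell me how common that is. I will therefore measure minimum inhibitory concentrations (MICs) for parent, tagged strain and knockout in parallel across the whole panel.

For the tagged strain, my doubling series will start at the knockout's MIC and finish one step above the parent's. I will tabulate parent/tagged for resistance lost and tagged/knockout for resistance kept, and retest any one-step gaps.

I do not need a perfect match to the parent to watch induction. I do need a wide margin over the knockout everywhere, or I will retag.

From then on, the tagged strain is my baseline, both for judging the mutants and for choosing doses. Each antibiotic gets its own titration with growth curves and blots, reaching far below the MIC, since stalled cells could make a good inducer look inactive. Any claim about natural dose dependence will need RNA measurements from the parent.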